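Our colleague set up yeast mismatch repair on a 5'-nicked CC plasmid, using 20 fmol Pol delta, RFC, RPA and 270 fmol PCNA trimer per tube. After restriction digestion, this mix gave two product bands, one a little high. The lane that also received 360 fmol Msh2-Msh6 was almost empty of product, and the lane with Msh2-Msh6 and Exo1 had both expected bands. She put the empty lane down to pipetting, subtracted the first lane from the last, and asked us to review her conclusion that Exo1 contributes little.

Msh2-Msh6 slightly outnumbers PCNA trimer in these tubes, at 360/270 or about 1.3. At that ratio, the empty lane is the expected result. Pol delta alone restores the site by displacing the nicked strand, and the resulting flap explains the high band. Msh2-Msh6 nearly abolishes this synthesis through its PCNA interaction, with no need to bind the mispair. Exo1 then allows product to form by excision repair.

Her subtraction therefore removes a signal that is largely absent from the complete reaction, and it understates what Exo1 does. She should keep the discarded lane and calculate the Exo1 contribution as the yield with Msh2-Msh6 and Exo1 minus the yield with Msh2-Msh6 alone. Total cut DNA and normally migrating product should be reported separately.

To rule out a pipetting error, she should repeat the empty reaction beside one with PCNA raised above Msh2-Msh6, or with much less Msh2-Msh6. Either change should restore cutting. An Exo1-only lane would complete the controls. Her report can mention competition for PCNA as a possible mechanism, although that remains unproven.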